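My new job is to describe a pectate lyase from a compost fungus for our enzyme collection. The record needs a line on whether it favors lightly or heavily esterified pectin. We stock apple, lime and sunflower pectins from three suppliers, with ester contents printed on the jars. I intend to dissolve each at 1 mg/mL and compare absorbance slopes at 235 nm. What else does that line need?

Those slopes would only rank the jars. Rates can follow molecular weight more closely than esterification, and a preference seen in dilute substrate can disappear near saturation.

I need my own measurements of size, methylation, galacturonic acid and acetylation. Then I will sonicate some methylated pectin, verify that it became smaller without losing esters, and assay it alongside untreated material and polygalacturonic acid at 0.1 and 2 mg/mL. Until a preference holds with size accounted for and matches full rate curves, my entry will name just the fastest product and the concentration.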